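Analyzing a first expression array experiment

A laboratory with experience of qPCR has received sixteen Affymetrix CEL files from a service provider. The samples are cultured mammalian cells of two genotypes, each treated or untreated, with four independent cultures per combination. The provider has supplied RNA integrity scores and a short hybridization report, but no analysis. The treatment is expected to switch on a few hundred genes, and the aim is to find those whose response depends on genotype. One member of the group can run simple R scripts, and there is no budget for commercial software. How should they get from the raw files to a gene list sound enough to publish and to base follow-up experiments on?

They should use RMA followed by limma, both free in Bioconductor, and test the genotype by treatment interaction. The factorial example in the limma User's Guide is close to a ready-made script.

First, they should make a sample sheet listing file, genotype, treatment, culture date and processing date. The oligo package reads most Affymetrix arrays, while affy suits the older 3' designs. Raw intensity distributions, NUSE and RLE plots, and principal components after normalization will reveal most problems. A median NUSE above about 1.05 deserves investigation, but arrays should be dropped only for technical faults. Known treatment targets and genotype markers help catch swapped labels.

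Next, they should run RMA on all sixteen together and inspect MA plots (log ratio against average intensity) for each array and between groups. RMA can leave intensity-dependent skew that makes unchanged genes significant, and one-way induction seems to encourage it. If the bulk tilts or bends away from zero, they should apply global rank-invariant set normalization to the RMA values. This iteratively selects 5,000 probe sets with stable ranks across all arrays, fits a lowess curve to their deviations from the trimmed mean for each array, and subtracts it from every probe set. Flat plots need no correction.

They should annotate with the matching package and retain probe sets above background in at least four arrays. They can then fit the four group means, adding culture date if cultures were run in matched sets, and test the treatment effect in one genotype minus that in the other, using eBayes with trend=TRUE and 5% FDR. Comparing two separate lists is the classic mistake, because significance in only one genotype does not show that the responses differ.

Plotting all sixteen values for each leading gene exposes outliers and apparent interactions caused by signals at background or saturation. Interactions have less power than simple comparisons, so if few genes pass, a declared 10% FDR list or pathway testing with camera is a reasonable basis for follow-up.

Finally, they should confirm about ten genes by qPCR in fresh cultures, using two or three stable reference genes and testing the same interaction on delta Ct values. For publication, they should deposit the CEL files and sample sheet in GEO and keep the script and package versions.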